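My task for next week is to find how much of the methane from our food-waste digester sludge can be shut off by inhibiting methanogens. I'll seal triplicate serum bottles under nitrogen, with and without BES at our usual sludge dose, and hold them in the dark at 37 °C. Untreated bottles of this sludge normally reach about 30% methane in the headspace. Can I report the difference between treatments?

A hurried answer could confuse methane percentage with amount, since these bottles build pressure. I'll convert to moles using headspace volume, pressure and temperature.

Could BES itself add methane? It does raise net production in roughly a third of oxygenated mountain lake water incubations at 0.5 mM, which spoils subtraction there. But those waters make traces of methane. My anaerobic controls reach tens of percent, so an extra trace couldn't move the answer. I'll subtract the BES mean from the control mean and report the difference, with its uncertainty, as BES-sensitive methanogenesis.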